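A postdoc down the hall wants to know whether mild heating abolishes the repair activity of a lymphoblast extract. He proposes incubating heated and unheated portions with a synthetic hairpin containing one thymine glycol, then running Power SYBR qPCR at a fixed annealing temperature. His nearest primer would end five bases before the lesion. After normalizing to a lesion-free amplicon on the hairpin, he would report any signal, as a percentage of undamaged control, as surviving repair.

Even a completely dead extract would appear to retain activity under this plan. Taq copies through thymine glycol in a hairpin often enough to produce signal without any repair.

The most useful revision is to extend the primer over the lesion, placing an A opposite it and ending one nucleotide past it. On such a hairpin, this holds damaged template as much as about 50-fold below undamaged template, which beats stopping early or directly opposite. His mix should stay, because it lacks the proofreading activity that would remove most of this advantage.

He should also replace the fixed temperature with ten cycles descending from 64 °C in 0.4 °C steps, followed by thirty at 60 °C. Background then sits near 1%. Primers belong at 200 nM each, and template between roughly 1 attomole and 1 femtomole.

Finally, he needs damaged hairpin that never meets extract. If its normalized signal is b and a sample's is f, both as fractions of the undamaged control, repair equals (f − b)/(1 − b). He should order the new primer and judge the heated extract by that corrected value.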